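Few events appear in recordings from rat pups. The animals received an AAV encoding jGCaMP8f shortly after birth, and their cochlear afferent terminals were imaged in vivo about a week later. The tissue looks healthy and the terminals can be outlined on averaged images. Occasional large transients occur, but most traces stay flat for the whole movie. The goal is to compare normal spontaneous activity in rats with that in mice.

Most people first stain for the indicator and restrict analysis to labelled terminals. Neither step settles the problem, because a terminal can stain well yet be too dim in life to reveal small transients. In mice, neonatal AAV9-syn-jGCaMP8f can give rates around a tenth of transgenic values. Low expression is the suspected cause, and whether rats behave similarly needs checking.

Plot each terminal's event rate against its resting fluorescence and its noise. Fewer events in dim or noisy terminals suggest failed detection, although a flat plot proves little if all are dim.

Next, image Snap25-GCaMP6s mouse pups with the same settings, for five minutes or longer per field. Combine terminals by hair cell, treating peaks within one second as a single event, and expect one or two per minute. Compare these with age-matched mice given your vector. A large deficit there implicates the labelling.

Use a suitable transgenic rat for the baseline if one is available. Otherwise, present the rat rates as lower bounds and do not conclude that rats are quieter.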